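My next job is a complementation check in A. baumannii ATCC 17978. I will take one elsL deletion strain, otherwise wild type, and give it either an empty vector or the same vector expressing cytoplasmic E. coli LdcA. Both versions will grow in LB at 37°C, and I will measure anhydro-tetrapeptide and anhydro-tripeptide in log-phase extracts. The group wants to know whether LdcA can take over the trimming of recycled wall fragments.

Before I set up, is there any other way to read these peaks? High anhydro-tetrapeptide with low anhydro-tripeptide is ambiguous in this species when the lesion is unknown, because losing the periplasmic transpeptidase LdtAb produces it just as losing ElsL does. With an uncharacterized mutant, I would look for UDP-MurNAc-tetrapeptide and turn to the wall if it were missing.

Here, though, both strains come from the same defined deletion, and both keep ldtAb. The only thing I am varying is a known L,D-carboxypeptidase in the cytoplasm, which is where untrimmed fragments collect when ElsL is gone. Transpeptidase loss cannot account for a difference between them, so I have no reason to purify sacculi.

I will harvest replicate cultures at matched density, normalize the peak areas to the amount of cells extracted, and include wild type as the baseline, where anhydro-tetrapeptide should be undetectable. If LdcA brings that peak down toward the baseline while the empty vector leaves it high, I will conclude that LdcA restores trimming.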